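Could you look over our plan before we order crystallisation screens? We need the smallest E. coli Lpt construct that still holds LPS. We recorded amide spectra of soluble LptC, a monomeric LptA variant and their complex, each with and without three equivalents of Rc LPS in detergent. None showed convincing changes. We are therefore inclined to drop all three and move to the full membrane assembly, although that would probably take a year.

Retest all three with smooth LPS before dropping any. Rc LPS is rough and may offer very little accessible ligand even in detergent, so these negatives cannot rank your constructs. The O-antigen improves dispersal even when binding involves only lipid A.

Use material free of protein, nucleic acid and capsule, in matched, detergent-free buffer. Begin at 0.1 mg/mL and check each intensity against its LPS-free value before adding more. Broad losses, which some proteins show at 0.2–0.5 mg/mL, probably reflect micelle binding. Otherwise, continue to 0.8 mg/mL, or towards 2 mg/mL for faint shifts. Consider deuteration and TROSY for the complex.

Flag residues where √(ΔδH² + (0.14ΔδN)²) exceeds twice the standard deviation, then choose the smallest construct retaining a clustered patch. That may be the complex, because sites can lie between subunits. Expect no saturation, and do not rank by fitted Kd.

Experience is limited to one laboratory-purified serotype, so test your batch on a known binder before trusting another negative.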